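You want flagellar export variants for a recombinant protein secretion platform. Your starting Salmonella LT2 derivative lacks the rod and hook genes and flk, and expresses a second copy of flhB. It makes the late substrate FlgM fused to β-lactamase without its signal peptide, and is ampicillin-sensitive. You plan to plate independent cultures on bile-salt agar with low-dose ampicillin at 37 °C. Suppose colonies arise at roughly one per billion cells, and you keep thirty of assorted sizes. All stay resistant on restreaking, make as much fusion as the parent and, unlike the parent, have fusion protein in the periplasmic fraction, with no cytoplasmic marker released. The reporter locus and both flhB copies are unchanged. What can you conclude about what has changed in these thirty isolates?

Without a rod or hook, the flagellar apparatus should remain in early secretion mode, and anything it exports should enter the periplasm. The inviting interpretation is that your thirty isolates have switched to accepting late substrates, perhaps through changes in FlhA, since both flhB copies are intact.

Several duller explanations fit poorly. Stable resistance argues against temporary adaptation, and unchanged fusion levels argue against overproduction. An unchanged reporter has not acquired a signal peptide. Efflux or reduced permeability would not relocate the fusion, while growth on bile and retention of the cytoplasmic marker weigh against leakage or lysis.

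Yet if all those observations were correct and the flagellar apparatus proved irrelevant, the fusion would need another way across the inner membrane. The likeliest is Sec. Certain changes in SecY and its partners, the prl alleles, relax the requirement for a signal peptide. Your fusion is a plausible passenger, because FlgM is largely disordered and β-lactamase normally travels through Sec. Such mutants could make normal amounts of fusion, deliver some to the periplasm and keep their envelopes intact, passing every test you describe.

That possibility is hard to dismiss here. One colony per billion cells suggests rare, specific substitutions rather than simple gene inactivation, which suits altered Sec as well as altered flagellar machinery. The second flhB copy also masks recessive mutations in one obvious flagellar target, leaving more room for other routes. Assorted colony sizes do not identify a pathway, and colonies from the same culture may be siblings.

I would conclude with confidence only that these isolates carry heritable changes that increase periplasmic fusion. They are not yet demonstrated flagellar export variants, and I expect Sec mutants could account for many, possibly all. Before taking any forward, delete the export gate gene fliP in each and repeat the fractionation, confirming that total fusion remains comparable. Keep for your platform those whose periplasmic signal depends on that gate.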